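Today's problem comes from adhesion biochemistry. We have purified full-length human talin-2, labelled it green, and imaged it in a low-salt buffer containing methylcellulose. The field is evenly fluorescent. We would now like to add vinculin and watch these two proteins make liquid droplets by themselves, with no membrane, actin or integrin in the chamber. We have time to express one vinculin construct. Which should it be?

Vinculin's head grips its tail at two contacts, and either one keeps it too closed to condense autoinhibited talin. So express full-length vinculin with both disrupted: N773A/E775A in the head, together with K944Q/R945Q/K1061Q in the tail. You will see N773A/E775A alone called "activated", but it weakens just one contact, and you should expect essentially no droplets. Nor can you get away with the talin-binding D1 fragment, probably because it binds without linking talin dimers together. This rule comes from crowded, low-salt mixtures, so retest it if you change buffers.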